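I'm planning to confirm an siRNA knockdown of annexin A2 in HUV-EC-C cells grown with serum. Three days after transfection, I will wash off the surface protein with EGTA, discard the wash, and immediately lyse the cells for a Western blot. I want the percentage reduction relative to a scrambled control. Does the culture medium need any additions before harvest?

Ordinary lysis and blotting would be anyone's first choice, and here they are right. Clipping becomes a problem when you collect annexin A2 from the surface of these cells, where two protease activities generate fragments near 33 kDa and protection after stripping takes both chymostatin and α2-antiplasmin. You are discarding that fraction. Lysate made directly after EGTA elution shows only the 36 kDa band. Leave the medium as it is, lyse in your usual buffer, normalize the band to a loading control, and calculate the knockdown against the scrambled sample.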